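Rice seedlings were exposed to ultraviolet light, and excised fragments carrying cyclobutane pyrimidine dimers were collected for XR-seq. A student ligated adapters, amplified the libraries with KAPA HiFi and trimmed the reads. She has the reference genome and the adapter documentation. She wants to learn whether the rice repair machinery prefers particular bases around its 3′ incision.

Question 1. Why can she not simply tally the bases around the read ends?

Some ends may not be incisions. A fragment lacking its 3′ adapter can still amplify if the primer anneals to insert bases that resemble the adapter's beginning. Trimming removes these bases, moving the apparent cut roughly three or more nucleotides toward the lesion. The read aligns well, while the lost bases turn up downstream as a false motif.

Question 2. How should she detect and handle this?

She aligns with mismatches allowed. To choose a length range, she multiplies each length's read count by its peak positional dipyrimidine frequency and places boundaries where that score falls sharply.

Next, she retrieves the three reference bases following each 3′ end, in the read's orientation. At each length, she calculates:

Enrichment = fraction matching the adapter's first three bases ÷ product of those bases' background frequencies.

Values near one throughout call for no filter. An excess that is strongest in short reads suggests mispriming, and she should then discard every matching read, whatever its length. This is the decisive step. A length cutoff fails because affected and genuine sizes overlap, and extension fails because the true ends are unknown. She excludes matching background sites too, since losing the 1–2% of real cuts that match by chance would otherwise look like biological avoidance.

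Question 3. How can she judge the result?

She selects reads whose only mismatch is cytosine to thymine, a deamination mark of the dimer, and plots its position by length. Any pileup 1–3 nucleotides from the 3′ end of short reads should diminish after filtering. She also inspects matches to just the first two adapter bases, but keeps them, because removal costs many genuine reads for little gain. Any strong remaining motif deserves scrutiny, especially an adapter-like one. None of these checks proves that an individual read was misprimed.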